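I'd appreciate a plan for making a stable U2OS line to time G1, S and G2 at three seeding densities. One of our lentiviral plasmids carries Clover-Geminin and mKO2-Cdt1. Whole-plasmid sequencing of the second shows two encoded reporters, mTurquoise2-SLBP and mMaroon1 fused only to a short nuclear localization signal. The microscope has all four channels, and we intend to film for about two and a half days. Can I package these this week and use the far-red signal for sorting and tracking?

Most people would package both plasmids as they are and sort with the constant far-red marker, and that is the right plan for you. Recloning is warranted when Maroon is fused to linker histone H1, because stable lentiviral expression of that fusion can impair U2OS proliferation. Your Maroon carries only a localization signal, so there is no histone to remove.

Prepare the viruses separately, transduce with both and expand the cells. Sort an asynchronous culture at least 48 hours after passage, taking far-red cells that also show Geminin or Cdt1 from the other vector. Follow the normal cycling trajectory on the Geminin and SLBP plot. As in any such sort, omit the Geminin-low extreme with the highest Cdt1 and SLBP, where cells have often stopped cycling.

Freeze some early vials, then use the far-red nuclei for tracking and the other colors for phase calls. Look over tracks at mitosis, when the nuclear marker disperses. After routine checks of growth against parental cells, gates against DNA content and one full-length movie, start your density series.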